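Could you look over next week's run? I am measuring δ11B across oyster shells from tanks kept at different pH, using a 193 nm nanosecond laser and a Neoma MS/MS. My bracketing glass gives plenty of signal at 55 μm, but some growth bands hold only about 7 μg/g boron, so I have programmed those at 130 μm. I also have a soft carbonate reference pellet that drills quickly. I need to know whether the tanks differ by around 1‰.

As programmed, your boron-poor bands would probably read too high, which could create or hide a tank difference. On this setup, a carbonate beam wider than the glass beam raises δ11B, despite the fall predicted from plasma loading.

Find the smallest spot that brings your poorest band near 40 mV of 11B on 10^11 Ω amplifiers. Use it on everything, glass included, within 10 μm and with identical fluence, repetition rate and mode. Keep it for the pellet too, since equal diameter matters more than equal ablated mass.

Start with a clean skimmer cone. Confirm that secondary standards resembling your shells in texture and B/Ca give their accepted values, particularly if you exceed 80 μm.

The rise has been little tested, so measure it yourself. Hold the glass spot fixed and run a homogeneous carbonate in triplicate at narrower, equal and wider spots. Subtract the equal-spot mean and plot against (d/d_glass)². Expect a climb above one, but do not correct your oysters with that slope, because it varies between materials.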